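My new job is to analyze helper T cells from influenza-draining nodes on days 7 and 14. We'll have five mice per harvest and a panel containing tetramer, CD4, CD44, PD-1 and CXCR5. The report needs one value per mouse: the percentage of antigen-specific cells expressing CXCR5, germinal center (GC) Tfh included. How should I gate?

The same markers will span two stages, and a shared phenotype can conceal a change of occupants. Here, day 7 PD-1^hi CXCR5^hi cells may predate GCs and have just intermediate Bcl6, far below the day 14 level. The evidence varies by lab, so anyone counting GC-Tfh separately should check Bcl6 intensity and confirm GCs.

For that to hurt me, reclassifying those cells would have to change my number. It can't, since they express CXCR5 whichever stage they belong to, and stay in both numerator and denominator.

I'll gate tetramer-positive CD44^hi CD4+ cells, set the usual CXCR5 boundary, and report the intermediate and high populations together as CXCR5-positive. The existing panel is enough.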